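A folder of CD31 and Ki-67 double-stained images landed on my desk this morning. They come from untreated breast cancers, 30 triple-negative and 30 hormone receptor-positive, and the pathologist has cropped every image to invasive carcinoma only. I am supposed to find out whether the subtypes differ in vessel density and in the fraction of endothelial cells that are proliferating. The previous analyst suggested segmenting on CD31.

I should segment on CD31 as suggested. I'd hesitate if normal lobules or in situ lesions were being scored, because their capillaries can carry CD36 without detectable CD31. Then I'd need validated vessels with either marker to avoid a selective undercount. But these crops hold only invasive carcinoma, where vessels are predominantly CD31-positive, so that concern doesn't apply.

I'll hide the subtype labels, mask necrosis and folds, and fix thresholds from the negative controls. After rejecting stained leukocytes by morphology, I'll count each vessel once and divide by viable area. For proliferation, I'll divide Ki-67-positive endothelial nuclei by all endothelial nuclei. Nuclear assignment needs the most care, since a cycling tumor cell pressed against a vessel could easily be scored as endothelium. I'll pool fields within each patient before comparing subtypes.

Different labs don't get uniform results with vessel markers, so my usual review of the overlays will include checking that obvious blood-filled microvessels were captured in both subtypes. I see no reason to order new stains.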